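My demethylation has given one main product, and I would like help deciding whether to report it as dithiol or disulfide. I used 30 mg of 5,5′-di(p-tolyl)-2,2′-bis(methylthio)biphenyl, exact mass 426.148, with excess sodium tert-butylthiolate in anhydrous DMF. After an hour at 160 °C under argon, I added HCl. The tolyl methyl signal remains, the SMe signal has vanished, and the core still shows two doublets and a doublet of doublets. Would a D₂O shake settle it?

Three products share that coupling pattern and lack SMe: the dithiol, the disulfide, and the dibenzothiophene formed by expelling one sulfur. Your conditions make the third the leading candidate. A D₂O shake might reveal SH, but a negative result cannot separate the other two.

Begin with soft-ionization high-resolution mass spectrometry. A neutral mass of 364.129, a loss of 62.019, indicates the dibenzothiophene. Losses of 30.047 and 28.031 indicate disulfide and dithiol, respectively. Should fragmentation be plausible, have the bulk sulfur content measured. Oxidation state becomes the question only if two sulfurs remain.

Next, examine the core doublet with roughly 2 Hz splitting. A position well downfield of related aryl-substituted, twisted biphenyls suggests the bay protons of the closed ring. That product should also resist borohydride.

For publication, make authentic material by brominating dibenzothiophene at 2 and 8, borylating under Miyaura conditions, and Suzuki coupling with 4-bromotoluene, then overlay the spectra.

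The closure rests on limited evidence, so trust your sulfur count. If you need both sulfurs, try a cooler or briefer reaction and count again.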